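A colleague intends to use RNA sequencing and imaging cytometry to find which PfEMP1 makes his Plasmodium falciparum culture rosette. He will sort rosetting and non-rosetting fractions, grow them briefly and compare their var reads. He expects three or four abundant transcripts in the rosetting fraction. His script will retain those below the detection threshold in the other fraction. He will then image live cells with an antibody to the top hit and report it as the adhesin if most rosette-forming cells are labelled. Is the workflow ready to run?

The filter should go, and the decision should rest on function. A variant undetected in non-rosetting parasites can stain on nearly all mature infected cells while the real adhesin is one that the non-rosetting population transcribes at a low level. His script would discard that adhesin, and his images would seem to confirm the choice. This is known from one culture-adapted line, and in others the exclusive transcript does encode a binder, so he must test his own. Deeper sequencing detects rare transcripts better, but neither reads nor images show what a protein binds.

1. Retain every abundant transcript enriched in the rosetting fraction, regardless of head structure or low counts in the other fraction.

2. Express each NTS-DBLα, raise IgG against it and stain live infected cells from both fractions. If two antibodies each label most cells, repeat with antibodies to the adjacent CIDR domains. A matching pattern makes cross-reactivity less likely.

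3. Incubate each domain with uninfected erythrocytes at 100 µg/ml for one hour on ice. Detect binding with domain-specific IgG by flow cytometry, with known binding and non-binding domains as controls.

4. Titrate all the antibodies side by side on rosetting cultures over 0.1–100 µg/ml for one hour at 37°C, including irrelevant and non-immune IgG. Count the remaining rosettes. Blocking antibodies abolish them at 10–100 µg/ml, which separates candidates that look alike in images.

5. Keep any variant that binds, because antibodies to a true binding domain do not always block. If none blocks, or rosetting is too low to score, binding is the main evidence. Set aside a variant that fails both assays when a rival passes.

He should run the revised workflow and report the variant supported by function, most firmly where binding and disruption agree.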